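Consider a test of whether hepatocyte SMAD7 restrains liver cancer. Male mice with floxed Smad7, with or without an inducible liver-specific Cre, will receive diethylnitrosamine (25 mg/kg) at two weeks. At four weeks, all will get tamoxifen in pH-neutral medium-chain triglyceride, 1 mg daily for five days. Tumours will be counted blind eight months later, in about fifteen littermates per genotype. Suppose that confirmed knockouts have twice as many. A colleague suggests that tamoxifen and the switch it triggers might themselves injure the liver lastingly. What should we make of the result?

Let's ask what tamoxifen-inducible deletion normally relies on. The usual regimens were established largely in adult mice, and assume that the drug clears, Cre activity subsides and the tissue recovers, leaving only the deletion. Our four-week-old livers are still growing and already carry diethylnitrosamine-induced mutations, so an injury could promote tumours. We should therefore take the two parts of the suggestion separately.

Tamoxifen can stress the liver and perturb hormones, and 1 mg is roughly 60–80 mg/kg at this age. That is an ordinary induction dose, however, and both genotypes receive it in the same bland vehicle. Its reputation as a liver carcinogen comes mainly from prolonged dosing in rats. Even if five days of treatment shifted the tumour baseline in our mice, it would shift it in both groups. To produce the difference, it would have to act differently in the knockouts, which would most likely still reflect a protective role for SMAD7.

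Cre activation is the part we haven't matched. Nuclear Cre can damage DNA at cryptic recognition sites, particularly in dividing cells. But here it is active for a short pulse, two weeks after the carcinogen has done its initiating work, and the liver recovers well from brief, mild injury. That pulse would have to rival the existing carcinogenic drive, or leave sustained injury and regeneration, to double tumour numbers. We have no sign of either, whereas SMAD7 loss persists for all eight months. Tamoxifen-treated Cre-positive mice without floxed alleles would formally test this, but it is an unlikely explanation for an effect this large.

We should read the doubling as good evidence that hepatocyte SMAD7 restrains diethylnitrosamine-induced liver tumour development in male mice. Because deletion follows the carcinogen, the result points to restraint of the survival or outgrowth of initiated cells. The colleague's concern does not overturn that reading.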